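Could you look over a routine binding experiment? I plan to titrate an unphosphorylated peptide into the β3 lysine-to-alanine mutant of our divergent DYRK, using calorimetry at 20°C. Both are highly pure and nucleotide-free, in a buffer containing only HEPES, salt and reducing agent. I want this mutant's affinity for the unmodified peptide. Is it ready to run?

You appear to be trusting one substitution to keep an enzyme from altering its ligand, and such changes often leave enough activity to matter. The supposedly dead K78I mutant of the kinase LKB1 restores gene expression in tumour cells, probably because it still works a little. In a divergent DYRK, the lysine mutant can retain about half its activity, which could turn your peptide into a mixture of substrate and product.

That requires a phosphate donor, however, and your mixture has no ATP or other nucleotide. Even wild type couldn't phosphorylate the peptide there. Run the titration as written, and report the result as the mutant's affinity for unmodified peptide.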